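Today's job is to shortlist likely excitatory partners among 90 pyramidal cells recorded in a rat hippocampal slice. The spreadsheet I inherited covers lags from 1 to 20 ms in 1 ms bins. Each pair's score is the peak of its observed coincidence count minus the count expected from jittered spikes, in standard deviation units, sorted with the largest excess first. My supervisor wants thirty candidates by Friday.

These scores measure excess coincidences, so they already carry a sign. I would worry if the ranking used mutual information or transfer entropy, since those also reward a spike that predicts silence and can lift unconnected, anticorrelated pairs to the top. Here a shortage of coincidences lowers the score, and the lag scan already allows for differing delays. An extra sign filter would add nothing. I'll apply our usual jitter significance threshold, allowing for the many pairs and lags, and send up to thirty of the best survivors as candidates.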